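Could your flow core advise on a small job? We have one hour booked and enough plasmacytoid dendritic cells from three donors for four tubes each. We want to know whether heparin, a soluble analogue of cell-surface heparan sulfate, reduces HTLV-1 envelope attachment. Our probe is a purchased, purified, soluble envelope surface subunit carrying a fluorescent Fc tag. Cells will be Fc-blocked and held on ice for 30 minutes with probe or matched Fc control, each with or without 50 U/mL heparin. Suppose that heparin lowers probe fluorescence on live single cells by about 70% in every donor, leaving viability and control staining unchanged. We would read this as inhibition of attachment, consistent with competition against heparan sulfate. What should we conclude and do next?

Your reading depends on whether anything besides reduced attachment could dim the cells by 70%, so it is worth trying the plausible alternatives against your four tubes.

Heparin might reduce binding through the Fc tag, but the cells are blocked and the matched Fc control is unchanged. It might kill the brightest cells or break up bright clumps, but viability is steady and you are measuring live singlets. Receptor internalization, shedding or altered probe uptake could matter in warm cultures, but all are strongly suppressed during 30 minutes on ice. Direct quenching is not strictly excluded by a dim control, although I know of no reason for heparin to quench an ordinary fluorophore that strongly.

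With whole virus or infected cells, heparin could disturb other adhesion molecules or the matrix that holds virions together, mimicking an effect on envelope. Your probe is purified surface subunit, so those components are absent, and its fluorescence reports binding without any intervening entry or infection step.

What remains is how heparin interferes. It could occupy a heparan sulfate binding site on the probe, or its dense negative charge could hinder contact with another partner. Neuropilin-1, for example, is known both as an HTLV-1 receptor and as a heparin-binding protein. Your design cannot separate these routes, but both are real inhibition of attachment, and you claim only consistency with competition. Separating them would become necessary if you later wanted to name cell-surface heparan sulfate as the receptor.

I would therefore run the twelve tubes as planned, with nothing added, and they should fit comfortably within the hour. For each donor, subtract the corresponding Fc control's median fluorescence from the probe's, calculate the percentage reduction with heparin, and show all three pairs. If the result is as you describe, you can conclude with good confidence that 50 U/mL heparin inhibits attachment of soluble HTLV-1 envelope surface subunit to these cells by about 70%, consistent with competition against heparan sulfate. Keep your booking and report it in those words.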